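Cells with plenty of one nutrient can still lack another, and the resulting poor output is easily read as poor ability.

The yeast Pichia, grown in diluted salts to secrete a protein, can abruptly destroy its product. Dilution shrinks the ammonium reserve, and nitrogen starvation possibly releases proteases. Someone sampling only at harvest would conclude that the strain expresses badly.

Fibroblasts given labelled galactose incorporate it into certain lipids. Cutting glucose ought to strengthen the labelling, yet reportedly weakens it, probably because the cells need glucose for energy and building blocks. In both cases, a sensible-looking medium understates what the cells can make.

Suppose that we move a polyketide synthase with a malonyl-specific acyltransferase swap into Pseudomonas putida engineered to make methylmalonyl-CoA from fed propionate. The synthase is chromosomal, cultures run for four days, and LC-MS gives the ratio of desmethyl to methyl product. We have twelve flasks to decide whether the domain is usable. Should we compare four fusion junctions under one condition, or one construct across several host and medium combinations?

The verdict rests on an ingredient left to the cell to provide, and a shortage would handicap every construct alike. Malonyl-CoA corresponds to the ammonium and the glucose. In propionate-fed E. coli, it is scarce enough that a malonyl-specific hybrid can make mostly methyl product. That is only a suspicion in Pseudomonas, but four disappointing junctions could wrongly condemn the domain.

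Take the second course. Unlike the yeast's problem, this one may need more than a richer medium: E. coli makes little use of malonate until given the importer MatC and the ligase MatB, whereupon feeding it can move the ratio over a hundredfold. Express both from a promoter suited to Pseudomonas. Test hosts with and without them, each with and without malonate, in triplicate at fixed propionate, trying 20 mM neutralised sodium malonate first. Confirm by LC-MS that malonyl-CoA rises, and assess the domain by its desmethyl titre and ratio in those cultures.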